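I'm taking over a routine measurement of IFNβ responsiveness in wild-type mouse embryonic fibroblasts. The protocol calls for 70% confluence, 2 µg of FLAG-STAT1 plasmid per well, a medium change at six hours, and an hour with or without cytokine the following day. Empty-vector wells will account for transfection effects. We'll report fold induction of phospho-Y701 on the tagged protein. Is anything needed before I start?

The control reproduces the delivery of DNA, but not the pile-up of the protein being measured. Sheer quantity can sometimes get a protein modified while its pathway is idle, and a control lacking that quantity can't reveal it.

Here, any resting phosphorylation of FLAG-STAT1 goes into my denominator, so healthy cells would seem barely responsive. I'd be tempted to blame interferon released after transfection, and might waste time changing reagents.

Yet STAT1 overexpression alone can produce phospho-Y701, even where IFNAR1 is missing. The support comes from largely qualitative blots, and other systems give clean baselines for no established reason. That justifies a pilot before the real run.

I'll add IFNAR1-knockout cells and untransfected wells, test everything with and without IFNβ, and dilute the plasmid downward from 2 µg. An empty-vector signal that is lost in knockouts would suggest secreted interferon, whereas one that tracks STAT1 dose and remains in knockouts would suggest overexpression. Dilution is an unproven cure, so unless some dose gives faint knockout lanes and clear wild-type induction, I'll measure endogenous STAT1 in untransfected cells.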